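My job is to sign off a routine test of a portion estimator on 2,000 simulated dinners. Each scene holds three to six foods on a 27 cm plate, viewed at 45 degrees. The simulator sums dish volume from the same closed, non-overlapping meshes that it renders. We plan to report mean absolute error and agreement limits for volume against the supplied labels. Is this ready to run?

These labels are totals of components, and such totals can mislead when the record of a component parts company with the thing itself. With real meals, someone logs a potato at ten times its weight, the photograph still shows an ordinary potato, and the estimator takes the penalty. A few of those can swamp the agreement limits.

Could record and picture diverge like that here? There's no weighing or transcription between them. The object that supplies the volume also supplies the image, so an oversized potato would be drawn oversized, and its label would be right. I have no separate record to repair.

The plan is ready. I'll score once against the supplied volumes, and report both statistics as performance on simulated dinners.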